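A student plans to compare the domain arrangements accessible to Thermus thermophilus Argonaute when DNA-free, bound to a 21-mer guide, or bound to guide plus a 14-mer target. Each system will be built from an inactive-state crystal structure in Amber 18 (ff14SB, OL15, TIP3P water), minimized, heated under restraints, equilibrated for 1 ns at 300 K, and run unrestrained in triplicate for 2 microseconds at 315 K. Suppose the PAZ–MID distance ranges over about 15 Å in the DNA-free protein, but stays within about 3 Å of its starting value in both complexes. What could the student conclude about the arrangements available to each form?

Let's draw a landscape with several valleys and put each simulation in the one containing its crystal structure. A narrow PAZ–MID range could mean that only one valley is favourable, or that others exist behind barriers we never crossed. Both give the same trace.

How slow would a crossing have to be to escape us? We have 6 microseconds per form, so a transition with a waiting time of a few tens of microseconds would probably be missed. Rearranging a loaded Argonaute can involve releasing the guide's 3′ end from PAZ, shifting loops and remaking many protein–DNA contacts. Such events can plausibly take milliseconds or longer. We are also at 42 °C with an enzyme that works best around 65 to 75 °C, which should slow crossings further. Three runs from the same structure share the same trap.

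Doesn't the 15 Å range show that sampling is adequate? It does show that the DNA-free protein can move that far quickly, but DNA adds the very contacts that raise the barriers, so we cannot transfer that reassurance to the complexes. We should also check that the distance moves back and forth, since one-way drift could be relaxation from the starting model. And a steady distance can conceal rotations or movements of other domains.

The student can conclude that, in this model at 315 K, the DNA-free protein explores a wider PAZ–MID range over microseconds, while both complexes stay near their starting separation. DNA probably does restrain the protein, but these runs cannot show that other arrangements are unavailable, or that the two complexes have the same options. They most likely underestimate the complexes' range. To address accessibility, we would start from both inactive and active-like structures and use enhanced sampling along several domain coordinates, checking that the free-energy landscapes converge.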